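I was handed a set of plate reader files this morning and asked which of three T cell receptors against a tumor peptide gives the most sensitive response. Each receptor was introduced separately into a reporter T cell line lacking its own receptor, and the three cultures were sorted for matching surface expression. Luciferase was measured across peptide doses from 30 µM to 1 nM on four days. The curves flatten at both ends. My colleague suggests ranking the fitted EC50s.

I first need to decide whether a midpoint can speak for each culture. If these were bulk lines from donors, I would worry that a small number of high-avidity clones were hidden behind the majority. I would then want doses reaching about 10 pM and the lowest concentration above background for each line.

But every cell within a culture here carries the same introduced receptor, with no native one alongside it. The mixture of clones that causes the trouble is absent. My colleague's suggestion is right, and I see no reason to request more dilutions.

I will fit bottom, top, slope and EC50 for each receptor on each day, then view the points against the curves to catch bad wells. Next I will compare log EC50s by analysis of variance with day as a block, using Tukey's adjustment for the three pairwise comparisons. Surface expression was matched, so receptor abundance is unlikely to explain a difference.

My report will give geometric mean EC50s with confidence intervals. I will name the receptor with the lowest value as the most sensitive, provided the comparisons separate it from the others.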